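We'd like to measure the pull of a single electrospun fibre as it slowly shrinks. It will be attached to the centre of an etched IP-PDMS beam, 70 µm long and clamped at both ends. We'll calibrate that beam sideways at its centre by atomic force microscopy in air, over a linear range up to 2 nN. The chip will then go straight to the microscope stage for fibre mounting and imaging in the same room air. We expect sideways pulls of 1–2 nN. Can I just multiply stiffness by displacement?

Yes. A dry calibration misleads when slender beams of this kind are then used in liquid, where they measure about sixfold less stiff. Your beam stays in air from calibration through imaging, and the fibre loads it at the same point, in the same direction and over the same range as the probe. The stiffness you measure is therefore the one the fibre works against.

Track the centre's displacement δ from its unloaded position, and report F = kδ with your air value of k.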